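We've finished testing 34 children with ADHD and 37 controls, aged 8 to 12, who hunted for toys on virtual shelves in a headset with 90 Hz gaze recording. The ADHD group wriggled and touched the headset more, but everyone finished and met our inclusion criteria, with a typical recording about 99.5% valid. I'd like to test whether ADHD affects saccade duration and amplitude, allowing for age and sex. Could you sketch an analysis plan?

The wriggling makes tracking quality central to your plan. Losing a couple of frames can cut off much of a saccade, so more frequent dropouts could mimic shorter, smaller movements in ADHD despite that high typical validity.

First, work out each child's percentage of invalid samples during the search. Run a rank-sum test between groups and graph both outcomes against that percentage.

Next, using one mean per child, fit these models:

`outcome ~ group + age + sex`

`outcome ~ group + age + sex + percent_invalid`

The second is essential if loss differs. Keep loss continuous, and don't omit it because restlessness belongs to ADHD. A symptom that disturbs the tracker produces measurement error.

Check that the groups share a range of loss, as the model cannot compensate otherwise. If several poor recordings dominate, try `log(1 + percent_invalid)`. Simply discarding them may leave the imbalance intact.

Finally, tabulate both group effects and the loss slope with confidence intervals. A difference that persists is robust to loss. One that fades cannot be disentangled from tracking quality, although it might be real if more severely affected children also track worse.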